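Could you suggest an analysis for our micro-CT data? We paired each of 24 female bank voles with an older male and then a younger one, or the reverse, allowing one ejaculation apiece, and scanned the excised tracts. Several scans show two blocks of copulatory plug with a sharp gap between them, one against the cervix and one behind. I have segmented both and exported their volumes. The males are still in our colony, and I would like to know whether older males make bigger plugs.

Get your age comparison from fresh matings. Rest each male for at least a week, mate him singly, and scan that plug. Seminal vesicle mass is an alternative if you verify that it predicts single-male plug size in your colony.

Even a sharp gap can lie within one ejaculate. The cervical block can contain both males' material, leaving only part of the second male's behind it, so assigning blocks by order would inflate the first male's volume at his rival's expense. Keep the block volumes and totals, enter both individual volumes as missing, and report those exclusions.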